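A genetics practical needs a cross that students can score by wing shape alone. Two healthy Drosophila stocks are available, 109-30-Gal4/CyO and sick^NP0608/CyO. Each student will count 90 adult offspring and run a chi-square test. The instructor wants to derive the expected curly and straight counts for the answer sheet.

Each parent transmits CyO half the time. A quarter of zygotes are therefore CyO/CyO and die, half become curly adults, and a quarter are 109-30-Gal4/sick^NP0608. If that last class has relative viability v, its adult share is (v/4)/(1/2 + v/4) = v/(2 + v).

The familiar third requires v = 1. However, 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal sick^NP0608 allele, making v about zero. Expect roughly 90 curly flies and no straight ones. To demonstrate 2:1 segregation, choose stocks that complement and pilot them before class.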